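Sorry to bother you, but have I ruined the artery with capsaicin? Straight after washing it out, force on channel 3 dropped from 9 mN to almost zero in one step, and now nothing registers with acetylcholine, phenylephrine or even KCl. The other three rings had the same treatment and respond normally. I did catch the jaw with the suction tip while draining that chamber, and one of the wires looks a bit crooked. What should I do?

It's very unlikely to be the capsaicin. A one-step drop after knocking the jaw, with a crooked wire and three healthy controls, means the mounting has almost certainly slipped. A slack ring can't register force even when it contracts, so the artery may be fine.

Look under the microscope before adjusting anything:

- If a wire is loose or bent, bring the jaws together, then retighten or replace it so that the wires are parallel and level. Zero with the ring slack and the jaws not touching, renormalize, and equilibrate for 30 minutes.
- If the ring is torn, mount a spare segment.
- If the mounting looks sound but gentle stretching produces no force, suspect the transducer or its connection. Remove the ring and check with the calibration weight. If that fails, carry on with three channels and arrange a repair.

After remounting, test KCl, then acetylcholine on phenylephrine tone, since a moving wire can scrape the endothelium. Keep the ring if it meets your usual criteria and responds much as before, but exclude the readings taken while it was slack and note the remount.

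Check that channel's calibration before the next experiment either way, and drain from a corner of the chamber, well clear of the transducer jaw.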